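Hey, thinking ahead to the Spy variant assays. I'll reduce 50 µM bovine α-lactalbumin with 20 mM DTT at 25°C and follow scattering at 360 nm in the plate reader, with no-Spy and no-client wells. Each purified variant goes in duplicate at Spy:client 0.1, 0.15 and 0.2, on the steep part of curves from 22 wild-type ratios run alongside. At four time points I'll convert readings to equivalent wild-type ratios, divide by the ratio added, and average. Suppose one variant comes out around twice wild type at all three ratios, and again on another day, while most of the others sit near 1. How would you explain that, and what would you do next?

DTT breaks α-lactalbumin's disulfides, the destabilized protein aggregates, and Spy suppresses the resulting scattering by binding it. Your standard curve turns that suppression into the amount of wild-type Spy that would do the same job, so scattering needn't be linear in aggregate mass.

Could the back-calculation itself produce a twofold difference? It would be unreliable near a plateau, where small reading errors become large errors in equivalent ratio. But you're working on the steep part, with 22 standards run alongside, and a general bias would also shift the other variants, which mostly sit near 1. Random noise is very unlikely to give the same doubling at three ratios and again on another day.

So I'd take it that this variant is about twice as effective as wild type at preventing α-lactalbumin aggregation, with a ratio of 0.1 protecting about as well as 0.2 of wild type. The likeliest explanation is that it captures the unfolded client faster or holds it longer, perhaps through a more hydrophobic binding surface or greater flexibility.

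Next, I'd run a full titration to put a tighter number on the gain, then try a second client, such as denatured aldolase, to see whether the improvement is general. After that, measure binding and release rates by biolayer interferometry or stopped-flow, and map the substitution onto Spy's cradle. Those results should tell you which step has improved.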